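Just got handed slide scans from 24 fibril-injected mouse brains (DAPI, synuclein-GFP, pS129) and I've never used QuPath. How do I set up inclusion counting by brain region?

Create a QuPath project, add the scans as fluorescence images, and check the pixel size and channel names. Draw your regions on DAPI with the polygon tool and give each a class, such as Cortex, keeping hemispheres separate.

Under Classify, Pixel classification, choose Create thresholder. Select pS129 at about 0.5 to 1 µm per pixel and tune the threshold on strong, weak and control sections. Save it, then use Create objects to make split detections, starting with a 10 to 20 µm² minimum for cell body inclusions. Check against a few manual counts, viewing GFP too. A few inclusions can lack pS129, often in dying cells, so if you'll also score death, threshold on bright, compact GFP against unseeded controls and measure pS129 afterwards.

Turn those detection steps into a script from the Workflow tab, run it for the project, and export annotation measurements to calculate inclusions per mm² for each mouse. For many regions, use ABBA in Fiji to import Allen atlas outlines.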